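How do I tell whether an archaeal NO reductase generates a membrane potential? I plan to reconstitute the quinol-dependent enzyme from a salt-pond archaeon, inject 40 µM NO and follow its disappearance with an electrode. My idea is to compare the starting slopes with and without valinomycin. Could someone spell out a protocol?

Best answer: The number you want is the respiratory control ratio (RCR), the uncoupled rate divided by the coupled rate, but I wouldn't take it from those starting slopes. One quinol-dependent enzyme runs fastest at 5–10 µM NO and is inhibited above about 20 µM. In liposomes that inhibition is clear only after uncoupling, so early slopes understate its ratio. You will need to find the best range for your archaeal protein.

1. Begin in detergent. Measure activity with and without each ionophore at its working dose, and include solvent alone. Limited evidence shows valinomycin taking a quarter to a third off that other enzyme's rate, whereas CCCP has no effect and is workable alone at 10 µM.

2. Pick an ionophore that leaves your rate alone. If you must use an inhibitory one, compare both in liposomes. The two give similar ratios with the known enzyme, so inhibition in membranes isn't established, and correcting by the detergent loss could inflate your answer.

3. Record coupled and uncoupled runs separately until the NO is gone. Find the concentration where the rate peaks, read both slopes there, and divide.

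4. Repeat with a second donor system, in case the donor itself makes a gradient. Also confirm that liposomes of the non-electrogenic cytochrome c-dependent reductase show no stimulation at similar turnover with a shared donor, such as phenazine methosulfate with ascorbate.

5. Check for leaks, which drag the ratio towards 1. Co-reconstitute an aa3-type oxidase and measure its RCR with oxygen. To compare batches, divide the NO ratio by the oxygen ratio.

A value near 1 argues against electrogenicity only with a harmless ionophore, low NO and tight vesicles. If yours is reproducibly above 1 and the controls pass, report support for electrogenicity, without claiming pumping or a proton route.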